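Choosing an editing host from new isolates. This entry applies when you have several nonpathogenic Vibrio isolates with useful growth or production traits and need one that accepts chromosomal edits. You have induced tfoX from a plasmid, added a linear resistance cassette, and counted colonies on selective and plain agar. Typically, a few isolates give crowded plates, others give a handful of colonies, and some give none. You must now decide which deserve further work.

Retest weak isolates with tfoX and qstR together before discarding them or deleting the nuclease gene dns. TfoX bypasses chitin sensing, but comEA, comEC and comM also need QstR, which often depends on quorum sensing. Using tfoX alone can therefore understate capacity more than 100-fold.

1. Put qstR downstream of tfoX in one inducible operon. Genes from another Vibrio can work. Retain tfoX, since qstR alone achieves little.

2. Compare empty vector, tfoX and tfoX-qstR in every isolate and a strong control, because regulation varies even within species. Give each 300 ng of donor with strain-matched 3 kb arms.

3. Divide resistant colonies by viable cells, and compare replicates on a log scale, since frequencies span orders of magnitude. Record zeros as below 1/(viable cells screened).

4. Judge gains against the starting level. Isolates with rare, confirmed transformants are the best prospects, and a large rise suggests QstR was limiting. Strong isolates should gain little, and blank ones may stay blank.

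5. If an isolate remains weak, test a LuxR-responsive fluorescent reporter in dense culture. A dim signal suggests it is stuck in its low-density state, even with intact genes. Only then consider deleting luxO. Recheck growth and production afterward, because many genes are affected.

6. For remaining failures, measure competence transcripts with and without induction, since gene presence predicts poorly. Broad failure to induce favors another host. Normal induction makes donor degradation by Dns the next suspect.

7. Before multiplexing, measure co-transformation of an unselected edit under the best condition, because single-marker frequency does not establish it.

Evidence for these rescues is thin, and neither has been compared with dns deletion. The plasmid swap comes first because it is cheap, and step 2 shows whether it helps your isolate.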